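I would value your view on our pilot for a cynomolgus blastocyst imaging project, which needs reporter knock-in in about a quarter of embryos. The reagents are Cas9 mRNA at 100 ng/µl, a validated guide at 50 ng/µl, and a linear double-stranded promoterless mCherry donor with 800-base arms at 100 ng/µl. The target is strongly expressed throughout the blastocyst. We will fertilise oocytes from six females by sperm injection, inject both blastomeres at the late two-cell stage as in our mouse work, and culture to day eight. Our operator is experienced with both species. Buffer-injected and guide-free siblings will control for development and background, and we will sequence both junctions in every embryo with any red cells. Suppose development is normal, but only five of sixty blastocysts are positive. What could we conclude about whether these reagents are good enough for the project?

Five in sixty is about 8%, with a 95% interval of roughly 3 to 18%. Variation among six females widens that somewhat, but bad luck is an unlikely explanation for missing a quarter. Normal development argues against edited embryos dying before you score them. A strongly expressed target should reveal even fairly small patches of knock-in, while your junction sequencing and guide-free controls guard against false positives. I would believe the shortfall.

Its cause is less clear, because the injection time comes from mice. The late two-cell stage is attractive there because it combines major genome activation with an unusually long G2 phase, when homologous repair is available. Macaque embryos activate their genome later, around the eight-cell stage, and you cannot assume that their second cycle offers the same opportunity. Your operator's skill makes poor delivery unlikely, but cannot supply that window.

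Cas9 mRNA must also be translated before anything is cut. If you inject shortly before division, cutting may fall in mitosis or the following G1, favouring repair by end joining. The resulting indels can destroy the guide's target and prevent a later knock-in. Such an embryo could develop normally and stay dark, just like one that was never cut. Since you sequence only red embryos, you would know almost nothing about what happened in the other fifty-five. Good reagents delivered at an unfavourable time could give exactly your result, as could a poor donor.

You could therefore conclude that this procedure falls short, but not that the reagents are inadequate. I am confident of that distinction, and much less sure which stage will work best. Zygote injection is the practical alternative, since it needs one injection and gives any early integration more descendants.

I would keep the reagents and divide each female's embryos between pronuclear and late two-cell injection, accepting that these numbers will reveal only a large improvement. Sequence the target in the dark blastocysts too, so you can distinguish failed cutting from unwanted repair before redesigning anything.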